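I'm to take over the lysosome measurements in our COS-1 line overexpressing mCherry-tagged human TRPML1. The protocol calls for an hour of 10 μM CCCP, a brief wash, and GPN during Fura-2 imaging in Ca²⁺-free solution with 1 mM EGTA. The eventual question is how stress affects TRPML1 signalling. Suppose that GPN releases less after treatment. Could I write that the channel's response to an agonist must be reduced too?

That sentence would use the size of a reserve to predict the rate of its release, assuming that the release machinery had stayed the same. But rate is roughly the product of channel number, open probability and driving force. If a reserve is low because its channels have become more active, the very cause of the shortage can strengthen the next response.

In my cells, oxidants from the mitochondria would be raising TRPML1's open probability, and GPN, which bypasses the channel, would show only the reduced reserve. I could end up describing impaired signalling where the agonist response is enhanced. It's tempting to think that so many channels must make the store limiting, but overexpression doesn't guarantee that.

I can't write it, then. Under these conditions a smaller GPN response goes with a larger ML-SA1 peak, probably because sensitization more than offsets a modest leak. I need to measure the size of each change myself. I'll titrate ML-SA1 below saturation, apply it to sister coverslips that have never seen GPN, and compare baseline-subtracted peaks with vehicle for both probes. If the ratios land on opposite sides of one as expected, I'll write that they suggest tonically active TRPML1 with a partly depleted store.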